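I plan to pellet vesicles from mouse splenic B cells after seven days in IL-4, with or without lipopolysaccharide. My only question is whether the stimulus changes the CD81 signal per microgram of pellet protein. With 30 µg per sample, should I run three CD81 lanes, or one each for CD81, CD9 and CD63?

Reading one marker across conditions can mislead when it represents a broader total, because whatever it misses is counted as absent. A sensitive metal stain can leave metal-containing brain sections blank, probably because it develops only certain chemical forms. Likewise, IL-4-only vesicles reliably show CD9 but not CD81 or CD63, so a CD81 blot can wrongly condemn them.

That error requires an inference from marker to vesicles, and you are making none. CD81 is itself your measurement, so a faint lane is an answer. Run the three CD81 lanes at 10 µg each in non-reducing buffer, and check loading with Ponceau. Expect a strong signal with lipopolysaccharide, and little or none with IL-4 alone.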